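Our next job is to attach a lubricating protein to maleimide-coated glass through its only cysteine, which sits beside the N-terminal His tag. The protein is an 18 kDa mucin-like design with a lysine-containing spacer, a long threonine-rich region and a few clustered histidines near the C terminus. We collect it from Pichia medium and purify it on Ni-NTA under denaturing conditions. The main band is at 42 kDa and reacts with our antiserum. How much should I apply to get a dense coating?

First find out whether the main species still carries the cysteine. One cut in the spacer would remove it along with the tag, and applying more of that fragment would never give you the intended attachment.

Your present results cannot exclude this. O-mannosylation can make a shortened chain migrate far above the intact mass, and tagless material can copurify on nickel even when denatured. Histidine clusters like yours are the suspected cause, although confirming that would take mutagenesis.

Have the 42 kDa band sequenced by Edman degradation, allowing for several starts. Any chain starting beyond the cysteine lacks your anchor. Run anti-His and antiserum blots side by side, and look on a stained peptide gel for a small piece. A released tag fragment could couple to the glass and give a positive thiol assay while providing no lubricating region.

If the main band retains its N terminus, verify the far end with a C-terminal tag, then titrate the coating concentration. Otherwise, redesign the spacer or move the cysteine into the retained region, and sequence the new product.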